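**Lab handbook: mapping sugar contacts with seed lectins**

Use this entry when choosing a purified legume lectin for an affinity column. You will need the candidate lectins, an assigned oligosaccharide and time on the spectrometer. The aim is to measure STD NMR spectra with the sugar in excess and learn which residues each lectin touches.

1. Acquire 1D proton spectra of the sugar alone and with each lectin at the STD ratio. Match buffer, temperature and field so that protein is the only variable.
2. Keep the relaxation filter off, since it suppresses broad peaks.
3. Superimpose the spectra, looking for peaks that widen markedly or disappear only with lectin. Such peaks may give no measurable STD, and normalizing would pass them off as having no contact. Human galectin-4 does this to the internal galactose of linker-bearing lacto-N-neotetraose, even at 50-fold excess. How often other systems do it isn't established, so inspect every lectin.
4. If you find marked selective broadening, set aside all of that lectin's percentages, since they are scaled to whichever proton survived. A workable substitute is to mark broadened protons as probably involved and, separately, protons with clear STD.
5. List peaks already broad without lectin as undetermined, because their width says nothing about binding.
6. For lectins without marked selective broadening, set the strongest STD to 100% and compare the maps.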